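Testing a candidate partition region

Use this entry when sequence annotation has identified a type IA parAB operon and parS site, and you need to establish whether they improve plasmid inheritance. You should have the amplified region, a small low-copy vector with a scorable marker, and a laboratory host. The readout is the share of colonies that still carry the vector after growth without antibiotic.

1. Confirm that your host rapidly loses the empty vector, because a stable vector cannot reveal improvement.
2. Clone the entire cassette, including promoter, accessory genes and parS, between two symmetric, high-affinity lac operators. Direct cloning risks a false negative, since ParB spreads along DNA, passes terminators and can silence neighboring genes.
3. Position the origin, replication genes, marker and reporter beyond the operators, where they can be protected.
4. Always include lacIq on the test vector. The roadblock is bound LacI, and the host's supply cannot be relied on. This step can decide whether a functional cassette's plasmid is mostly lost or mostly kept.
5. Exclude lac inducers, which release LacI. If the cassette requires IPTG, titrate to the lowest useful dose.
6. Plate three independent cultures nonselectively at 0, 20 and 40 generations. Retention equals plasmid-bearing colonies divided by total colonies.
7. In every host, run empty and cassette vectors with and without lacIq, and measure copy number by qPCR. Evidence for the roadblock is limited and indirect, so these controls are your check on it.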